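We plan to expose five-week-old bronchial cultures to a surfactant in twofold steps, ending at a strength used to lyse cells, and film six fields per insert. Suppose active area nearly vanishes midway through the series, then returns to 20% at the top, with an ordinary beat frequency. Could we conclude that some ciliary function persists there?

Your argument rests on two observations that register the same nonspecific event. When many things can cause that event, agreement says little about which did. Two methods of disabling a fly gene can both yield sick flies although mutants lacking it are healthy, possibly because unrelated artifacts look alike.

In your videos, the event is flickering pixels. Largely dead cultures can give both substantial active area and a plausible frequency, perhaps from moving debris, so your conclusion could understate toxicity.

Show independently that the tissue survives before fitting either number. Run resazurin on each filmed insert, starting with an unvalidated cutoff of 50% of same-donor vehicle. Where lower viability is corroborated by lactate dehydrogenase release, barrier collapse or histological cell loss, report cytotoxicity and exclude the insert from both curves.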